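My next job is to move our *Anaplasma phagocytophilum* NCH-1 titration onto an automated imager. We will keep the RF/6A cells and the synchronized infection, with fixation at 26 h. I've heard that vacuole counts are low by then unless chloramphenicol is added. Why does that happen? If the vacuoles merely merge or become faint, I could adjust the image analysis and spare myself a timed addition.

The reason for the drop is known well enough to decide this. From about 18 h, vacuoles release their bacteria by exocytosis and are left empty. They do not fuse with each other, so there are no merged objects for my software to split. Lowering the brightness threshold cannot recover bacteria that have left, either.

Some of those bacteria establish small secondary vacuoles nearby. More sensitive detection might pick up more of these, but they did not come directly from my inoculum. Overall, I should expect untreated wells at 26 h to hold about a quarter as many vacuoles per cell as wells with release blocked. The size of that gap at other times is less certain, and it probably shifts, so I won't build a multiplier into the software.

Since the loss happens in the living culture, I have to stop it there. I'll add chloramphenicol to 105 µM at 16 h, leave it until fixation, and have the imager count vacuoles positive for both DAPI and P44.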